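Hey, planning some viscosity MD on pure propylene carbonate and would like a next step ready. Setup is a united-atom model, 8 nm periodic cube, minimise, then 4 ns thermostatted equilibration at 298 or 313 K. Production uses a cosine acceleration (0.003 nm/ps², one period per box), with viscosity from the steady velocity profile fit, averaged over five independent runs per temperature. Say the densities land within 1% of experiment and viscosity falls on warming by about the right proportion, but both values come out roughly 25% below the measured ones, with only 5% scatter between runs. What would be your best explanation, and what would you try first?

The cosine amplitude is the first thing I'd look at, because driving a liquid too hard causes shear thinning and gives a reproducibly low viscosity. The velocity amplitude is Aρ/(ηk²), with k = 2π/L. Taking a density of about 1200 kg/m³ and a simulated viscosity near 1.9 mPa·s at 298 K, that is roughly 3 m/s, with a peak shear rate of about 2.4 × 10⁹ per second. Propylene carbonate reorients in a few tens of picoseconds, so shear rate times relaxation time is roughly 0.1 or less. Substantial thinning needs that product to approach one, so I'd expect a few percent at most. The 8 nm wavelength is also long compared with a molecule, and 4 ns is ample equilibration.

My best explanation is the force field. United-atom models smooth away the hydrogens, letting molecules slide past each other too easily, and they can match density while underestimating viscosity. A similar fractional shortfall at both temperatures fits that well. With 5% scatter, the error on each five-run mean is only about 2%, so more sampling won't close the gap.

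I'd first run an all-atom model at 298 K with the same box and protocol, and see whether viscosity rises towards the measured 2.5 mPa·s while density holds. If you need to stay united-atom, refit the charges and Lennard-Jones terms against density and viscosity at 298 K, keeping 313 K as an independent test.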